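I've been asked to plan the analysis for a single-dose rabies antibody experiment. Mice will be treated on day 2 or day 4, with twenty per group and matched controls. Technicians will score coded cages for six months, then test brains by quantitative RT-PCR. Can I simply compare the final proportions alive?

Observer bias is the obvious concern, but the cages are coded. What makes me pause is counting survivors after a treatment that ebbs, since a suppressed infection can revive once counting stops.

That would inflate protection here. Normal mice can scan clear and outlive controls, yet rebound two to three weeks after dosing or die in the third month. This varies among labs and needs checking locally.

But the error requires observation to end before the relapses, and six months goes well past the known late deaths. Our check is already built in, as is a separate test of each dosing day, so I needn't assume earlier treatment's usual advantage. I'll compare each group with its controls by Fisher's exact test and report six-month survival with confidence intervals.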